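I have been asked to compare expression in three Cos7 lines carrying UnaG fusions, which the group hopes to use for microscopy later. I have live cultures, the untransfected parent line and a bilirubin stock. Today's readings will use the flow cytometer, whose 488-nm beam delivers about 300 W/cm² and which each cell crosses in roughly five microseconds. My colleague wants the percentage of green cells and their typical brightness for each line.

The usual approach is to supply bilirubin and measure the cells in ordinary aerated buffer. Its flaw appears under sustained intense light, as in single-molecule movies: UnaG switches off quickly as its bilirubin is photo-oxidized, and prolonged exposure can freeze movement inside cells. For those movies I would include glucose oxidase and catalase with the bilirubin, gaining roughly fivefold slower off-switching and some cell protection.

Here, though, each cell is lit for five microseconds. The off-rate in air is about 0.10 × 300, or 30 per second. Multiplying by the transit time gives 0.00015, so only around one molecule in several thousand goes dark. There is no prolonged exposure to protect against, and I have no use for blinking. Aerated buffer is right, and I will proceed normally.

1. I will harvest all three lines and the parent at similar confluence, handling them identically.
2. I will resuspend them at equal density in the same buffer, with the same bilirubin concentration and incubation time. I will shield the tubes from room light and check on an aliquot that the signal has stopped rising.
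3. I will strain out clumps and add a far-red dead-cell stain.
4. I will set the green detector so that the brightest line stays on scale, then leave the settings fixed.
5. I will gate on intact, single, living cells and set the positive threshold using the parent line treated with bilirubin.
6. I will collect at least 10,000 gated cells per sample and record the percentage positive and the median fluorescence of the positive population.
7. I will repeat the measurement with independent cultures on other days and report the spread.

When one of these lines moves on to minutes of continuous laser exposure on the microscope, I will revisit the buffer. Today's measurement needs no scavenger.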